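When more consumers share a supply that hasn't grown, a perfectly good response can disappear. Consider a bacterium that releases a chemical which makes a fungus turn yellow across an agar plate. Sparse fungus colours clearly, but dense fungus barely does, possibly because each cell's dose is too small. You might conclude that no signal travels at all, although the bacterium is still able to send one.

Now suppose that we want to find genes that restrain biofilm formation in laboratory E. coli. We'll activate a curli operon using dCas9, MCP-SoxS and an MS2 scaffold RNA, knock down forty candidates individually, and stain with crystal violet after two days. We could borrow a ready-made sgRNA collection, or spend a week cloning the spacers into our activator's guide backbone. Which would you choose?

Either way, we're asking one stock to serve an extra customer, and the original customer may go short. Think of dCas9 as the yellowing signal, and the knockdown guide as the extra fungus. If activation weakens throughout the screen, staining will fall, and we could miss the very genes we're seeking.

The comparison has a limit, though. Fungal cells are much alike, so you simply grow fewer. Our guides appear unequal. A plain sgRNA can wipe out much of the activation even without a target, probably because it takes up dCas9 more readily, so even a little may matter.

I'd spend the week and put the same MS2 scaffold on every guide. Target each knockdown downstream of its promoter, where the guide still represses despite bringing SoxS along. Other labs have had mixed results, so before screening, compare the activator alone with the activator plus a targetless guide in each backbone. Use an expression level that preserves activation and still gives adequate knockdown.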